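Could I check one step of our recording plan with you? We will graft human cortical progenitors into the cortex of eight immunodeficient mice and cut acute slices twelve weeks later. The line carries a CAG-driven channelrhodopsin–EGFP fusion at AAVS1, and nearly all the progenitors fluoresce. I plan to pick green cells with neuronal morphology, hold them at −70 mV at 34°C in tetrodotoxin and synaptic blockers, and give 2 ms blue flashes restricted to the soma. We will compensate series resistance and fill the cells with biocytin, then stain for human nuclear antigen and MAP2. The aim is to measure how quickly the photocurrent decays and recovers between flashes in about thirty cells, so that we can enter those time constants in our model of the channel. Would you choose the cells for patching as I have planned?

The time constants you want belong mainly to the channel protein, at a given voltage, temperature and illumination. Your selection therefore has to deliver cells that express it and can be clamped well, and it need not deliver a representative census of the graft. If some cells silence the transgene or remain immature at twelve weeks, passing them over costs your model little.

Could a green cell be a mouse neuron? The fusion sits in membranes, so human processes wrapped around a host soma could make it look labelled. Such a cell would have no photocurrent of its own, though, and tetrodotoxin and the blockers prevent graft neurons from driving it synaptically. You would lose a little patching time without acquiring a false time constant. Fusion with host cells or transfer of protein should be rare, and the channel would still be the same molecule. Your biocytin fills, with human nuclear antigen and MAP2, also check species and neuronal identity in the very cells you record.

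Your eye will probably favour brighter cells, which tend to have larger currents. Having more channels does not ordinarily change how fast each closes, but it does increase voltage error, which your series resistance compensation addresses. Current arising in distant dendrites would be filtered and could make decay look too slow, but restricting light to the soma keeps most of it near the pipette. Holding at −70 mV with sodium channels blocked also leaves little room for active currents to distort the tail.

The blue light used to find EGFP will itself activate and desensitize the channel. For ordinary channelrhodopsins, recovery takes seconds to tens of seconds, while approaching, sealing and settling under infrared normally take minutes. That exposure should have worn off before your first flash.

Yes, I would pick green cells with neuronal morphology just as you propose. I am fairly sure that thirty cells from eight mice will give you sound constants for those flashes at −70 mV and 34°C.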